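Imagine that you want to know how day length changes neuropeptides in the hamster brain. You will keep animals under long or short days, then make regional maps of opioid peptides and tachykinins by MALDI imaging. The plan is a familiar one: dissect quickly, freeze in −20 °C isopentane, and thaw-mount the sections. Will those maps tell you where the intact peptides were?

Consider what that preparation does in a rat. Many intact neuropeptides come out two to six times weaker than in heat-stabilized tissue, their fragments come out stronger, and nociceptin does not show at all. Getting the brain into the cold a minute after decapitation does not prevent this. Peptidases are probably cutting the peptides after death. Remember that a frozen enzyme can resume work on thawing, while most enzymes taken to 95 °C never work again.

Your hamsters should behave similarly. To check, borrow a conductive heat stabilizer, heat one fresh hemisphere to 95 °C before freezing it, and simply freeze its partner, beginning both at the same delay. Image them side by side on a slide sprayed with an isotope-labeled peptide standard. Stronger parents, weaker fragments and acceptable anatomy would justify buying the instrument.

With no stabilizer at all, give fragment-to-parent ratios, and do not call a dark region empty. But where there is one in the building, use it for both day lengths: heat the fresh brains, then store them at −80 °C.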